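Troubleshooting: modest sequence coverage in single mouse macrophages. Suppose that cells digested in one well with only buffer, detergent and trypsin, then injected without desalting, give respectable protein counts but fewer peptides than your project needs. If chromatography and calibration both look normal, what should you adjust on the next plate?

Look for cysteine in your identified peptides. Unreduced, manually prepared single HeLa cells lack such identifications, and dithiothreitol (DTT) by itself recovers them, with total precursors climbing by something like a fifth. Put 250 µM DTT in your digestion mix without an alkylator, acidify once digestion ends, and hold the samples cold for direct injection. Clear any fixed cysteine modification from the search. Macrophages may respond differently, and experience is mixed across labs, so judge the benefit from cysteine precursor, total precursor and protein counts. Run the next plate with and without DTT.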